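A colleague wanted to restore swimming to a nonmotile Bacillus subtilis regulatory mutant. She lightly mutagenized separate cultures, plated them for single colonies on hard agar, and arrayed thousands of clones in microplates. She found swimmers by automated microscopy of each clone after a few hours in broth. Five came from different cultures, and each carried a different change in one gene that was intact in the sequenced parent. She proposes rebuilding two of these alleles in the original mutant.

Her plan is sound. A repeatedly hit gene becomes suspect when the isolation procedure also favors improved normal cells, as days of outward migration through soft agar can. Wild-type isolates selected in parallel are then needed to expose general adaptations. Here, each clone was grown separately and identified under a microscope, so spreading faster gave no advantage in being recovered. That control would add little. Independent hits make this gene the leading candidate, and she should go ahead with reconstruction, which will also separate its effect from incidental changes caused by mutagenesis.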